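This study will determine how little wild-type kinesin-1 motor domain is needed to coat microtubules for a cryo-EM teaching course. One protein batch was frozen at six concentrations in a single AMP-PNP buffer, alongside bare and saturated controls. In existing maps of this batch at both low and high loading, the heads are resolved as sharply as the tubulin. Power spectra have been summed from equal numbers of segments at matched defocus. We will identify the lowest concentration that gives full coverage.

Coverage will be read from the 80 Å layer line. That reading misleads when a mutation or nucleotide lets attached heads wobble, which weakens the line without emptying any sites and makes real-space density necessary. Here, only concentration varies, and the sharp maps show rigid binding at both loadings.

We will therefore subtract the background, confirm that the bare signal is negligible, and estimate occupancy as √(I/I_saturated), where I is the line's intensity. We will choose the lowest concentration on the plateau, with uncertainty obtained by resampling micrographs.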